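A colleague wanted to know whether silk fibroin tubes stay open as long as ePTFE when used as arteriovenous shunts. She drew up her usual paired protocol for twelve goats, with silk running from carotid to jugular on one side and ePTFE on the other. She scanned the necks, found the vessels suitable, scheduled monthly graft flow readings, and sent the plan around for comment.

My review asked for one major change: give each goat a single shunt and leave the other jugular alone. Pairing saves animals, but these veins drain the head. Engineered grafts and ePTFE can both provoke stenosis near the venous anastomosis, and we cannot assume silk is exempt. Both outflows could narrow by her first monthly reading, causing brain edema severe enough to require euthanasia.

She should randomize six goats to each material, three left and three right, and expect to need more for a firm patency comparison. She should also scan both outflow veins weekly, since graft flow can look good while drainage worsens. Narrowing on both sides calls for prompt veterinary review and closer checks. Head swelling, dullness or any neurological sign is an emergency.

The evidence is limited and laboratories differ, so I suggested tracking vein diameters in her first animals beyond week four and examining the brain after any early death. The grafted vein may still narrow, but the goat would have another in reserve.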